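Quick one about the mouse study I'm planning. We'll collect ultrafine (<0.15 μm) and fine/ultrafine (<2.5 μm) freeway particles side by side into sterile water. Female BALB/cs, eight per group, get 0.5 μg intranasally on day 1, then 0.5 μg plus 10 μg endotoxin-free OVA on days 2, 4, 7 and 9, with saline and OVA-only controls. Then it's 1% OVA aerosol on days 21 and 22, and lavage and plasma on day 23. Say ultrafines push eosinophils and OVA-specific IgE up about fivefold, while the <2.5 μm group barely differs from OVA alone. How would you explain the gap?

My first thought is that the <2.5 μm sample contains ultrafines too, so I need to explain why it does so little. The doses are matched by mass, and most of that sample's mass will be in larger particles. If ultrafines make up roughly a tenth to a fifth, those mice receive only 0.05 to 0.1 μg of them per dose. At equal density, a tenfold smaller diameter also gives about ten times the surface per microgram. Freeway ultrafines tend to be rich in combustion organics, while the larger particles carry more nitrate, sulfate and other less reactive material.

Could endotoxin explain it instead? It can promote sensitisation to OVA, and neither sterile water nor clean OVA removes it from the particles. But it would need to be substantially enriched in the ultrafines, whereas ambient endotoxin generally favours larger particles, and these samples are collected side by side in the same way. The amount carried on 0.5 μg should also be very small. I think it an unlikely cause of a fivefold gap in this direction.

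I also wonder about aggregation in water. It could change the delivered sizes considerably, so I wouldn't invoke the deposition behaviour of airborne ultrafines for an intranasal liquid dose. However, the suspension retains their chemical load, and loose aggregates keep much of their surface, so the contrast should survive.

I would read the gap as showing that ultrafines are the stronger adjuvant for allergic sensitisation per unit mass. Most likely, their greater surface area and load of redox-active organics cause oxidative stress that activates epithelium and dendritic cells, promoting Th2 responses, IgE and eosinophilia. The <2.5 μm dose probably supplies too little of that material, though a higher dose might work. Comparing organic content and oxidative potential per microgram would test that mechanism.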